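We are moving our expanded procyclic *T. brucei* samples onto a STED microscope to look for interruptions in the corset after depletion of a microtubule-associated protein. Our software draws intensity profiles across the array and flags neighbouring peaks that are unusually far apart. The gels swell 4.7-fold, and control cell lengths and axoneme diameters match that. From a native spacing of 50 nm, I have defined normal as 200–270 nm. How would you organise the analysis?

Establish normal spacing from your control corsets first. Expect about 300 nm, an apparent sixfold expansion, even with gel, cell length and round axonemes all near 4.7-fold. Structures in one cell can expand that differently, and STED sees the same physical spacing as a confocal. Your present limits would probably flag most healthy neighbours as interruptions.

1. Take about ten flat control patches close to the coverslip and average only the planes through the array.
2. Compute their Fourier transforms and look across the microtubules over a generous range, about 190–470 nm.
3. Note the main band's limits. Reconstruct images with only that band and without it, checking that the stripes follow the band.
4. Centre your normal range on the measured mean and cover the variation. A starting range is 240–380 nm, but the evidence comes from one protocol, so trust your controls.
5. Repeat the broad search on depleted cells, keeping fixation and mounting identical. Concentrated sucrose alone shrinks gels by about a tenth.

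Report expanded spacings, and give the control period divided by 50 nm beside the gel factor. Dividing gap widths by 4.7 will not reliably give their native size.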